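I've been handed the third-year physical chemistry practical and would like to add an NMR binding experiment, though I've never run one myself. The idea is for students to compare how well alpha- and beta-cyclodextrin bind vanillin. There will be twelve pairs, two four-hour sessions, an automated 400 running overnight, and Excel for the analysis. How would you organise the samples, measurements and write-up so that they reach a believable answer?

I'd give each pair one cyclodextrin and eight tubes, then pool the results for six independent values per host. Run both series yourself first to check the ranges and provide backup data.

1. Supply vanillin in deuterated phosphate buffer at about pD 3, where it stays neutral. Correct cyclodextrin masses for water content.

2. In session one, students mix 1 mM vanillin with cyclodextrin dissolved in that same solution, making 600 µL per tube. Span 0 to 12 mM for beta, which is near its solubility limit, and 0 to 80 mM for alpha. Dissolve the beta beforehand, as it is slow.

3. Record 16 scans at 25 °C, referencing to a trace of methanol because DSS and TSP bind cyclodextrins. The 96 tubes need roughly ten hours, so check your carousel capacity and book a spare night.

4. In session two, students tabulate the aldehyde and aromatic shifts to four decimal places. Provide a Solver template using the quadratic 1:1 equation, with one shared binding constant and a limiting shift per proton. Have them also fit each proton alone to check that the large shifts agree. Small or nearly linear shifts can give constants severalfold out, so they should compare hosts by the shared fit.

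5. Ask for curves, residuals, the per-proton spread, the highest fraction bound, and class means with confidence intervals. Students should judge whether the hosts really differ and whether the order survives dropping each proton in turn, bearing in mind that beta probably won't reach saturation.

If instrument time is tight, have two pairs share each series, which preserves the number of points per curve.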